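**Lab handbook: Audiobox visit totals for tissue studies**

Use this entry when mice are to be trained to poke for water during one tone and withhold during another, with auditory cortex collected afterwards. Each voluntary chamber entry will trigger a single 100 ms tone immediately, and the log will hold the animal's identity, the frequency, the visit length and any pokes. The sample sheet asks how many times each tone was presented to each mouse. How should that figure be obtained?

Every entry creates one log row and one tone presentation. Very brief pokeless visits matter when rows are scored as decisions, where including them lowers d′ and raises thresholds. This sheet asks only for presentations, so count normally.

1. Export all phases, because tones played before conditioning also count.
2. Keep visits of every length, because the tone plays whether or not the mouse means to drink.
3. Group rows by animal and frequency, because mice visit at different rates.
4. Enter those full totals on the sheet.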